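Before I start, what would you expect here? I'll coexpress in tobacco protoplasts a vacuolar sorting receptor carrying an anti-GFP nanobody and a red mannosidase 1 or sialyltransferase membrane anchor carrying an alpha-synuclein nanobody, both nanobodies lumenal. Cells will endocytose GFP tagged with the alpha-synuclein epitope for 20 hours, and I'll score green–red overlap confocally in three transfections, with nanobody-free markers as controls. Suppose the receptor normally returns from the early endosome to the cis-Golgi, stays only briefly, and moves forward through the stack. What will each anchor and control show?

I'd expect both nanobody anchors to give strong green–red overlap, with mannosidase 1 trapping the receptor in the cis-Golgi and sialyltransferase trapping it in the trans-Golgi. With either nanobody-free marker, the green should remain mainly in endosomal puncta, often beside the red stacks but with little true overlap.

The tagged GFP enters by endocytosis and binds the receptor in the early endosome, leaving its alpha-synuclein epitope available. When that receptor returns to the cis-Golgi, the mannosidase anchor can bind the epitope and hold it. Nanobody binding is tight, so even brief visits, repeated over 20 hours, should build up a clear signal. With the sialyltransferase anchor, the receptor passes freely through the cis side and is caught as it moves forward. In the controls, nothing holds it, so only a small fraction is in the stack at any moment.

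Could the receptor pull the anchors out instead, giving overlap that only looks like Golgi recycling? It would first have to bind them, and endocytosed GFP doesn't ordinarily reach the stack by itself. For a Golgi-resident anchor to be dragged anywhere, a labelled receptor must therefore already have come back to the Golgi. A false positive would need much of the anchor to escape to endosomes independently, which is unlikely at moderate expression, particularly for mannosidase 1 at the far side of the stack. Each GFP also links just one receptor to one anchor, and the anchor keeps its retention signals. I wouldn't expect dragging to change the result.

So the green should shift onto the red stacks with both traps. The mannosidase result is the one that demonstrates return as far as the cis-Golgi, while the sialyltransferase result fits the onward journey through the stack.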